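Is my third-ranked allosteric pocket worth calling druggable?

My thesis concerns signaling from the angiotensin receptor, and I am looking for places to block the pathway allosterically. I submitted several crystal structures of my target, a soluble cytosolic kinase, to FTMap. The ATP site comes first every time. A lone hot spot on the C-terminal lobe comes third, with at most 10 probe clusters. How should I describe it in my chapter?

Describe it as falling below FTMap's established druggability threshold of 16 clusters. Third place would justify shortlisting if you had mapped an intrahelical or intracellular pocket of the GPCR itself, where good allosteric sites often score under 16 and rank is more informative. Your coordinates are those of a soluble kinase, so the ordinary interpretation holds whichever receptor lies upstream. Report the count for each structure, note the lack of neighboring hot spots, and say that these conformations offer little support for high-affinity binding at that site.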